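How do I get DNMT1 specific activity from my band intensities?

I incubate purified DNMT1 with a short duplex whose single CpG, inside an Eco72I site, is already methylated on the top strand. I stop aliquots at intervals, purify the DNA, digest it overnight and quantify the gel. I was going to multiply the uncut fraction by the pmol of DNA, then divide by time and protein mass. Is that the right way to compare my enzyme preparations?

That would credit DNMT1 with product it never made, because your starting substrate partly survives digestion. Given 1.8 units per pmol for 16 hours at 37 °C, Eco72I cleaves something like half of a hemimethylated duplex, whichever strand holds the methyl. It cleaves unmethylated DNA entirely and fully methylated DNA hardly at all. Even inactive DNMT1 could therefore appear to give 50% conversion.

Make synthetic controls of your duplex with no methyl, each single methyl, and both. Choose a digest that eliminates the unmethylated control and preserves the doubly methylated one. Then measure h, the cut fraction of the top-methylated control, alongside every series. One half is too uncertain to use as a constant, and you cannot deduce strong protection from the methyl's closeness to the cut or a small calculated enzyme excess.

Cleavage follows C ≈ N + hH, where N is unmethylated and H hemimethylated. Provided your substrate contains negligible unmethylated DNA, the converted fraction is 1 − C/h. For example, h = 0.5 and C = 0.4 would mean 20% conversion, although 60% is uncut. Multiply conversion by pmol of substrate, fit the initial slope against time, and divide by protein mass.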